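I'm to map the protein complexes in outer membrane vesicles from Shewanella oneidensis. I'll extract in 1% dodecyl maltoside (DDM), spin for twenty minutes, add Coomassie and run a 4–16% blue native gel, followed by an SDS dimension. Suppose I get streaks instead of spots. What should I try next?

My instinct would be to spin harder, but the extraction dissolves the whole structure, and I want only one ingredient. Whatever dissolves alongside a target survives a clearing spin and can disturb the separation afterwards. Here that means plenty of membrane lipid. If it spreads the proteins out, partners won't line up vertically, and I'll leave real complexes off the map.

Bacteroidetes vesicle extracts can smear even after clarification, possibly for this reason, and washing on an ultrafilter improves them. For Shewanella that's only a lead, so I'll test it. Working cold and before adding dye, I'll dilute 200 µl of extract with 1.8 ml of native buffer containing 0.5% DDM, then concentrate back to 200 µl on a 100 kDa regenerated cellulose filter. I'll load equal protein after zero, one and two washes, and adopt the least washing that gives compact, aligned spots.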